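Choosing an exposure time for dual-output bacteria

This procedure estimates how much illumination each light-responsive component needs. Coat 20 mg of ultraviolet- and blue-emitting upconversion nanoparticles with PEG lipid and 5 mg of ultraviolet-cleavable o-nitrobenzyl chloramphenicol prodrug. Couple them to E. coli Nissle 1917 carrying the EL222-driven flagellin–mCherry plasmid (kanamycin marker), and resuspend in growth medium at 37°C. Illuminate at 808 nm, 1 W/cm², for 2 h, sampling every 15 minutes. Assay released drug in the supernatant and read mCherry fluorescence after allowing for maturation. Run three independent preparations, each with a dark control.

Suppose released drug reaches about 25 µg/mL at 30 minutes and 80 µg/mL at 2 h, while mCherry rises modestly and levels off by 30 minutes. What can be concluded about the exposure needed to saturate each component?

A plateau indicates light saturation only if the cells can still make protein. Shading by the prodrug should be minor, because o-nitrobenzyl groups absorb mainly ultraviolet and EL222 responds to blue. The released drug is the problem. Chloramphenicol inhibits E. coli translation at a few µg/mL, and kanamycin resistance gives no protection. At 25 µg/mL, mCherry synthesis will have largely stopped, however active EL222 remains. Maturation only reveals protein already made, and the dark controls cannot expose the effect because they release no drug.

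Repeat the expression time course with particles lacking the prodrug, or with a chloramphenicol-resistant strain. Measure release separately if resistance works by inactivating the drug.

Neither saturating exposure has been established. Drug release needs well over 30 minutes, since it roughly triples afterwards, and illumination must be extended beyond 2 h unless the last samples have levelled off. The mCherry plateau most likely marks translational arrest and does not show how much light the bacterial switch needs.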